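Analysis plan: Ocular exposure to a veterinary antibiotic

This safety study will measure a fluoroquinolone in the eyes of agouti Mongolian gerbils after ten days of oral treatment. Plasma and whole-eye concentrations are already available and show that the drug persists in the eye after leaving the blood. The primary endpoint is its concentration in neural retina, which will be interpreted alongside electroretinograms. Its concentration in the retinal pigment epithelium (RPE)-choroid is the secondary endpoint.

The conventional choice would be immediate dissection of unfixed eyes. We will avoid it because fluoroquinolones bind melanin, and pigment clinging to soft retina can contribute more drug than the retina itself.

Aqueous and vitreous will be sampled in situ after euthanasia and frozen. Globes will then spend 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature to help the layers part. After removing the anterior segment, lens and remaining vitreous, we will detach the retina, exclude heavily pigmented fragments, and strip the RPE-choroid from the sclera. Weighed tissues will be extracted with a solvent tested on drug-loaded melanin.

These conditions come from rats and rest on sparse evidence. A gerbil pilot will therefore confirm timing and histological separation. It will also test stability in formalin, since formaldehyde can react with amines.

Recovery will be reported as 100 × fixed/fresh concentration in paired eyes, with retina, RPE-choroid and sclera pooled. Between-eye differences in unfixed fluids will estimate noise. Little loss is anticipated if the drug is stable, but pooled recovery cannot rule out retinal loss or redistribution.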